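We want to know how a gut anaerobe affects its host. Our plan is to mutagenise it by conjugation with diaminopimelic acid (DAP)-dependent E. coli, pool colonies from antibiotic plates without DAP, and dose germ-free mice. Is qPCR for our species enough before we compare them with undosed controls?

Your colonies go from a mating into animals with no competing flora. Bilophila libraries made with MFDpir can leave E. coli DNA in stool despite such selection, and your qPCR would miss it. My own bet is on surviving donor. Plate both inoculum and stool aerobically, with and without DAP, beside a donor control, and check colonies for a donor marker. If both are negative, proceed and state the detection limit. If E. coli appears, report a mixed exposure and reproduce your main differences with a pure inoculum before crediting your anaerobe.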